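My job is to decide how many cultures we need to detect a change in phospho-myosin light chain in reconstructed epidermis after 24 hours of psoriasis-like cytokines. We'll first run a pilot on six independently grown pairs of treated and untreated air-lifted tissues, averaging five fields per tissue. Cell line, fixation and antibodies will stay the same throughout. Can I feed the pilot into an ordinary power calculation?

I needn't fret about counting fields as replicates, because each tissue contributes a single average.

I am, however, letting one experiment forecast another. That can fail when the cells are organised differently in the two. With these cytokines, myosin phosphorylation climbs in monolayers, even on soft gels, and drops in stratified epidermis, perhaps because anchorage differs. Shared junction damage and nuclear YAP can make the models look deceptively alike. But such a failure requires a change of architecture, and I have none: the pilot tissues are air-lifted and stratified, just like the final ones.

The ordinary calculation applies. I'll take a background-subtracted treated/control ratio for each pair, estimate the mean and spread of the log ratios, and solve for the number of independent pairs at our usual power and significance level.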